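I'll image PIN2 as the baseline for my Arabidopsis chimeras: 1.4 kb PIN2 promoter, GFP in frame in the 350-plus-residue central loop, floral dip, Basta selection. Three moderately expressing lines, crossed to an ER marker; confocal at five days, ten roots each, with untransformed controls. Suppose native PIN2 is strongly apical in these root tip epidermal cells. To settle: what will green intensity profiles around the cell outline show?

The profiles should show a strong green peak along the apical (shootward) face of each epidermal cell, with much weaker signal along the sides. Expect this in all three lines, with differences mainly in brightness.

Could a bulky GFP upset folding or targeting? That would be likely if it interrupted a membrane helix or a sorting or phosphorylation site. However, the central loop is long, cytosolic and largely flexible, and it is the standard place to tag PINs while retaining polarity and function. The native promoter and moderate expression also make overloading of the sorting machinery unlikely.

Green signal should therefore be largely separate from the ER marker's network and perinuclear ring, with a few endosomal puncta. Untransformed roots will set the autofluorescence background. One cell's apical membrane and its neighbour's basal membrane are too close to resolve, so a full outline will show peaks at both cross walls, each coming mainly from the cell on its rootward side. Use the apical-to-lateral intensity ratio, averaged per root, as the baseline for the chimeras.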